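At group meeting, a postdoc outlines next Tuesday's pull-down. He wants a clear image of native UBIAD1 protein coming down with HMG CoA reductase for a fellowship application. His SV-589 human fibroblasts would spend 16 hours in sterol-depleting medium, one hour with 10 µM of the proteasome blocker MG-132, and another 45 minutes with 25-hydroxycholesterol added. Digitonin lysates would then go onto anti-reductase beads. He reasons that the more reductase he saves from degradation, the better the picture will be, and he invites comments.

His reviewer tells him to drop the MG-132. "In these fibroblasts, once sterol is added, that drug gives you more reductase and more of its partner Insig-1, but less UBIAD1 on the beads. You would be improving the wrong bands.

"Keep your depletion, then go straight to 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, with a vehicle dish alongside. UBIAD1 is bound by half an hour and remains detectable as reductase falls. Keep the lipid geranylgeraniol out too, since 10–20 µM inhibits the binding. Lyse cold in 1% digitonin, clear the lysate and precipitate as planned. Judge the UBIAD1 band by how far it stands above a control IgG lane, and expect a thinner reductase band."

A student asks, "Does anybody know why saving the reductase would leave you with less UBIAD1?"

"The reason is unsettled," she replies. "But we know which way the effect goes in these exact cells, and that is enough to choose a protocol. Make Tuesday's figure from dishes that get no MG-132."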